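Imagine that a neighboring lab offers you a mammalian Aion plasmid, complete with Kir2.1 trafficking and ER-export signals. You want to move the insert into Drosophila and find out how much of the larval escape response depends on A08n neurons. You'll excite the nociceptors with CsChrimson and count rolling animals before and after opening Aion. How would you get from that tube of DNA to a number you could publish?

Your first instinct is probably to drop the insert into a 20xUAS vector. Do that, and the larvae will respond poorly before you ever switch on the blue lamp. The lamp will still reduce their response, so you'll be pleased, but you'll be measuring the loss from an abnormal starting point.

So use 5xUAS, say pUAST-attB at attP2. That is enough to silence. This choice is specific to the channel. For KCR1 with the same signals, you'd take the validated 20xUAS lines, which leave unlit memory intact, although expressing them in all neurons costs about a quarter of the animals during development.

Next, feed retinal and compare your unactivated larvae with driver-only and effector-only controls, all carrying CsChrimson in their nociceptors. What if they disagree? Accidental opening is one possibility, so shut out stray light, apply 595 nm closing light and test again. If behavior returns, fix your lighting. If it doesn't, try less expression and recheck.

When the baselines agree, measure rolling before opening, after opening and after closing, and report the reversible drop.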